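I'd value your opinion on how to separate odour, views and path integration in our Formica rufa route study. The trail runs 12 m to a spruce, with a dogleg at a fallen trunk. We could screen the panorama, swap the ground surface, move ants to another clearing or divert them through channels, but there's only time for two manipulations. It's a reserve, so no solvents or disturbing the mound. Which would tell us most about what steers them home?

I'd screen the panorama and swap the ground surface, since wood ants rely strongly on views, with odour the likeliest backup.

Work just before homebound ants reach the dogleg, where the trail and direct nest bearing differ. Run control, screen, swap and both, with about 20 ants each, recording headings and U-turns. Leave the sky visible, and cover the trail with a removable sheet topped with off-trail litter. Low screens and a sheet topped with trail litter make good shams.

Disruption by either treatment implicates that cue, while disruption only by both suggests either suffices. Heading directly nestwards without both suggests path integration. Keeping to the trail's bearing doesn't exclude it, since some trail ants seem to use it leg by leg, though that is uncertain in F. rufa.

If path integration is your main question, replace the swap with releases in an unfamiliar clearing, which test it more cleanly. Check headings after the first sharp turn against the next leg's bearing before calling it search.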